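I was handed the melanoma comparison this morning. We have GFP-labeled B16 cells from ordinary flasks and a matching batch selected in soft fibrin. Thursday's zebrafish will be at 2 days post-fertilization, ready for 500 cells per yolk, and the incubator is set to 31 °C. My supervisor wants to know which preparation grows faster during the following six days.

Normally I would fit one exponential per group, but that slope would be misleading if the grafts rose and then fell. With B16, they might. By day 3, I could see somewhat under double the starting burden from flask cells and around two and a half times from fibrin cells. Both could then tumble between larval days 5 and 6, hiding the difference.

I can't count on that shape, though. Labs get different outcomes, and cells that do well elsewhere sometimes just sit or disappear in yolk. So Thursday becomes a pilot, with both preparations in yolk and perivitelline space, all at 31 °C and photographed daily.

I'll sum area × mean intensity over every focus to get B, checking it against known cell numbers. If there is a peak, I'll lock that day for the main run and calculate B(peak)/B(0) and B(final)/B(peak). If not, B(final)/B(0) will do.

Should burden fall, I'll try tolerated dexamethasone against vehicle. I would expect rescue, which would suggest immunity without telling me which cells are responsible.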